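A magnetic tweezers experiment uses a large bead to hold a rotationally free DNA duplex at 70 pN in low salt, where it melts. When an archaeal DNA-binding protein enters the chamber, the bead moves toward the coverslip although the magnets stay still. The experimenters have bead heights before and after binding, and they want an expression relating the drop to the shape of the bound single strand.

Initially, one strand bears force F while its peeled complement hangs slack. Its extension per nucleotide is x(F), the bare single-strand curve.

If protein couples the strands completely, force balance gives each F/2. For N nucleotides, the bead therefore drops by

Δz = N[x(F) − x(F/2)].

At 70 pN, Δz/N is roughly 0.59 − 0.54 = 0.05 nm. No bending entered this derivation, so a drop alone cannot establish shape.

Compare your drop with this prediction, remembering that partial coupling gives less. Then repeat with the complement removed, matching force and buffer, and infer shape from that tether.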